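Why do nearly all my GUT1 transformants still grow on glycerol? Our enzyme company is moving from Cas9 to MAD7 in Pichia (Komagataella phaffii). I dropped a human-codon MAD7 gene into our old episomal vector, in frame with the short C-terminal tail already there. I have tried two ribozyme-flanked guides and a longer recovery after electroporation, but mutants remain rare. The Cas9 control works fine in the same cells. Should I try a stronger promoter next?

Look up that tail on your map. It is probably the SV40 nuclear localization signal, which is adequate for Cas9 but often poor for MAD7 in Pichia. Substituting the signal from Pichia's Set7 protein can lift disruption from a few percent to over half.

Make a construct with a single Set7 signal just before the stop codon, and run it beside the SV40 version with identical guides. If you can obtain other human-codon MAD7 genes, give each both tails, since coding sequence can shift the outcome severalfold. Patch 40–70 randomly chosen transformants from each onto glycerol, and note total colony numbers.

I would leave the promoter alone for now. More expression is not necessarily better, and Pichia codon optimization can leave you with sparse plates and no edits. Toxicity from excess nuclear enzyme is one untested explanation.

Also check that your spacers are 21 nucleotides long and sit beside motifs starting with three thymines. The case for Set7 is not broadly replicated, so retest on your real targets and sequence for frameshifts.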